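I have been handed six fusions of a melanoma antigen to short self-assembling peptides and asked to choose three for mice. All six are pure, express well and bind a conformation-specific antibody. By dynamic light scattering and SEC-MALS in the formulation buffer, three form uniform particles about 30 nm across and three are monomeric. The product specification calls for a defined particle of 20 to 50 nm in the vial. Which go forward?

Ordinarily one keeps whatever forms particles, which risks losing good immunogens, because a peptide fusion can look monomeric by both methods and still outperform unfused antigen. That would worry me if the immune response were the only goal. Our specification, however, requires a defined particle in the vial, so sizing in formulation buffer measures the very property we must deliver. A monomeric preparation would fail whatever titer it raised. I will select on size as usual and test the three particle formers against unfused antigen, matching dose and adjuvant.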